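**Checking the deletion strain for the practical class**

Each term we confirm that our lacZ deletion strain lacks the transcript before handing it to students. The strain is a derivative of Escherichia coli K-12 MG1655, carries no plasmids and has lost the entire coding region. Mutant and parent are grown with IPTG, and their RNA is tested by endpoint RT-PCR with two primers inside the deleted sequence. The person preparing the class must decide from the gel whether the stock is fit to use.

Expect a band from the parent and a blank lane from the mutant. That expectation can fail in organisms such as mammals, where a spliced mRNA may have been reinserted elsewhere as a retrocopy that survives the knockout and is transcribed. This strain is E. coli, which does not carry such copies of spliced messages, and MG1655 has a single lacZ gene. The ordinary assay is sufficient, with no need for a retrocopy search or diagnostic digest.

1. Start both cultures from single colonies, because a few parental cells in a mixed stock can give a band.
2. Grow and induce them side by side in medium without glucose. Glucose lowers lac expression and would weaken the positive control.
3. Harvest during exponential growth and stabilize the RNA at once, because bacterial messages decay within minutes.
4. Extract the RNA and treat it with DNase. The gene has no introns, so its DNA and cDNA give products of equal length.
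5. Reverse transcribe equal amounts with random primers, since oligo(dT) is unsuitable for bacterial mRNA. Prepare a no-RT tube for each sample to reveal leftover DNA.
6. Amplify lacZ and a reference transcript such as gyrA. The reference shows that an empty lane does not reflect failed cDNA synthesis. Include a water control to detect contaminated reagents.
7. Run the products beside a ladder to check their sizes. Accept the stock if only the parent gives the lacZ band, both strains give the reference band and all negative controls are empty.
8. If the mutant gives a lacZ band, restreak it, check its genotype by colony PCR and repeat with fresh reagents. Contamination or a strain mix-up is the likely explanation.

Once the stock passes, file the gel image and release the strain to the class.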